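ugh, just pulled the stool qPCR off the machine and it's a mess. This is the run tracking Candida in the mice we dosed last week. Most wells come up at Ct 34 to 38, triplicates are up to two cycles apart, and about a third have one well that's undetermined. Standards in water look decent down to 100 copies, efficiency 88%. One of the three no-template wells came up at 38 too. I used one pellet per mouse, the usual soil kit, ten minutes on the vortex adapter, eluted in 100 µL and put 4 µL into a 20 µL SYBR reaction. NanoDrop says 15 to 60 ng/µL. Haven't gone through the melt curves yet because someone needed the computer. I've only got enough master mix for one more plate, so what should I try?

Your samples are probably near the detection limit, so read the melt curves before using that plate. Peaks that differ from the standards suggest nonspecific products, while a matching no-template peak suggests contamination.

1. Low carriage is likeliest, especially without antibiotics. Culture fresh, weighed pellets on Sabouraud with chloramphenicol for 48 hours.
2. Vortexing may leave yeast unbroken. Re-extract using a bead beater (0.5 mm beads, three one-minute bursts) and elute in 50 µL.
3. Stool may be inhibiting the reaction, which fivefold dilution often fixes.

Use the plate for a few old and new extracts, neat and diluted, with and without 10,000 spiked copies, plus standards and blanks. A delayed spike indicates inhibition, and a gain well beyond one cycle after re-extraction implicates lysis. If neither appears, track carriage by culture.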